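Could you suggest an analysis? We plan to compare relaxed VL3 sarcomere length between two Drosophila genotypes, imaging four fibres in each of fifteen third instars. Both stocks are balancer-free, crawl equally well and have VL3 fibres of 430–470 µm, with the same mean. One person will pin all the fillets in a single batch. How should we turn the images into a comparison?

Comparing separate groups of animals invites the question of whether anything else that influences the measurement differs between them. Sarcomeres can lengthen as third instars grow, making a small genotype look defective. Reports on this are mixed, so check the relationship whenever your stocks differ in size.

That error needs unequal fibre lengths, however, and yours share a mean and a narrow range. You already have the same muscle within a common window. Nor do you have a Tubby balancer to shorten sarcomeres, or sluggish crawling to lengthen them.

Use the ordinary analysis. Average the four fibres from each larva, treat the fifteen larvae per genotype as your replicates, and report the difference in means with its confidence interval, keeping every well-imaged fibre.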